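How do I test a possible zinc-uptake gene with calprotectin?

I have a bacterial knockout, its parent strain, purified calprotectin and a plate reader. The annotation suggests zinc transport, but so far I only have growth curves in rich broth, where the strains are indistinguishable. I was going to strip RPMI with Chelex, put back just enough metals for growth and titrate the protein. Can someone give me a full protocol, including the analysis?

Make one important change: run the main titration with excess manganese and no added zinc. Calprotectin sequesters both metals. With only traces of each, the parent becomes manganese-starved too, and its advantage over your knockout can shrink to nothing.

1. Supplement Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄. Include MnCl₂ to reach 25 µM in the finished wells.

2. Confirm that this exceeds what your top dose binds. Calprotectin in µg/mL divided by 24 gives its manganese capacity in µM, so 400 µg/mL takes up about 17 µM.

3. Prepare the protein in 20 mM Tris at pH 7.5, 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Combine one part with four parts medium, spanning 0–400 µg/mL final. The resulting calcium, about 0.7 mM, promotes tight binding.

4. Dilute overnight cultures 1:20 in unsupplemented Chelex-treated RPMI. After an hour, dilute them 1:50 into the wells.

5. Include control titrations with neither metal, with 25 µM zinc alone, and with both metals.

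6. Examine the raw curves, then express growth at 10–12 hours relative to the same strain and medium without calprotectin. Quote an IC50 only when the fit converges. Add minimal zinc only if a strain cannot grow in the manganese medium even without calprotectin.

7. Look for a knockout that lags with manganese alone and catches up with zinc. Rescue by itself proves little, because surplus zinc also fills the protein's manganese site.

8. Confirm in rich medium with about 10–25 µM TPEN, including zinc rescue and genetic complementation.

The support for this design is narrow, other labs have had mixed results, and the minimum effective manganese level is unknown. Pilot the doses, timing and manganese tolerance with your strains. Use a different design to study manganese uptake or calprotectin's overall potency.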